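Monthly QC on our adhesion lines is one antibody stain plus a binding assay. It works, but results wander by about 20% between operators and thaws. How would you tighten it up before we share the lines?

A 20% spread is fairly ordinary for adhesion assays, so I would standardise what you have before adding tests. The likeliest contributors are washing technique, culture state and counting. To separate them, have two operators assay the same culture in triplicate on one day, then have one operator compare two thaws. Swapping images for recounting will expose scoring differences.

Assuming these are P. falciparum lines, I would then do the following:

1. Make a master bank and a working bank of about 20 vials from each freshly selected line. Test at a fixed point, such as three to five cycles after thawing, and replace cultures after about a month, since var switching causes drift.
2. Fix the input, for example synchronised trophozoites at 24 to 32 hours, 5% parasitaemia and 2% haematocrit. Use bicarbonate-free binding medium at a fixed pH, because it otherwise turns alkaline on the bench.
3. Specify receptor concentration or cell passage, incubation time, and wash number and force. A gravity wash by inversion is often more reproducible than pipetting. For rosettes, standardise resuspension instead.
4. Photograph predetermined fields and count them blind or automatically, using triplicate spots or at least 200 infected cells for rosetting.
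5. Use one titrated, aliquoted antibody lot with a DNA stain and fixed gating. Record both percentage positive and median fluorescence, using beads to track the cytometer.
6. Include a reference binder and a negative control in every run, and overlap old and new lots of serum and receptor.

Set acceptance limits from about ten runs. If staining and binding fall together, suspect switching and rethaw or reselect. If only binding falls, check the assay first, then knobs by gelatin flotation.

Before shipping, confirm genotype, dominant var transcript and freedom from mycoplasma on each bank. Send the protocol, expected ranges and an aliquot of antibody with the vials, and have a colleague do a trial run from those instructions alone.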